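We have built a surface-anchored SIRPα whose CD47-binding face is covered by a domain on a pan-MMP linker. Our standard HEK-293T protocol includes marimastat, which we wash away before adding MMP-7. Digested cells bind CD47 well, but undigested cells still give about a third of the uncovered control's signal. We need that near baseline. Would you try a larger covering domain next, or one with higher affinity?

I would test the cells before changing the domain. Having marimastat in the medium does not guarantee an intact linker. HEK-293T carries its own MMP-2, -11, -15, -16 and -17, enough to uncover nearly all of a susceptible protein, and some activation can survive inhibition. Swapping in GM6001 should not be assumed to help.

First, replace the linker with a 3C-cleavable one of the same length. Reports from different labs conflict, so this is your check that the explanation applies. Unchanged background argues for a better domain, whereas a drop points to cutting by the host.

If it drops, move to a clone with all five MMP genes disrupted. Borrow one, or spend several weeks or more on Cas9 electroporation with three guides per gene, single-cell sorting and sequencing of each locus. Make sure uncovered SIRPα expresses as well as before.

Finally, correct binding for expression and determine (undigested − mock)/(uncovered − mock). Aim for the value your 3C construct gives, with MMP-7 restoring approximately full binding.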